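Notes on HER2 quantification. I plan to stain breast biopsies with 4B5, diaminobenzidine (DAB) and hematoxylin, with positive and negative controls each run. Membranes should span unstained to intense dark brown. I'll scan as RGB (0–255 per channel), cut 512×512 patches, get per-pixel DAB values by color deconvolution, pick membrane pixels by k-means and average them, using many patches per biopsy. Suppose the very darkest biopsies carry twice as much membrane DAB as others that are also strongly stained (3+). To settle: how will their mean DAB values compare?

Deconvolution converts each channel to optical density and assumes that density rises linearly with stain. Will that hold in dark brown membranes? DAB absorbs blue most strongly: an optical density of 1.5 leaves about 8 counts out of 255, and doubling it leaves less than one, below stray light and noise. DAB also scatters light, adding further nonlinearity. My 3+ membranes are already near this floor, averaging more patches preserves the bias, and run controls won't correct it. Separating these biopsies would need lighter staining with calibration, or quantitative fluorescence.

The darkest biopsies will read only slightly higher than the other 3+ biopsies, or about the same, well short of twofold.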